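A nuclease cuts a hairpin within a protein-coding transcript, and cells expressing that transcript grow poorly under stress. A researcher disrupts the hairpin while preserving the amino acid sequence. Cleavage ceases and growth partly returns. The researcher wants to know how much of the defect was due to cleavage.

Question 1: Why might this rescue mislead?

Answer: The substitutions may create a splice acceptor that, given an upstream donor, feeds another decay pathway. Fully blocked cleavage then appears less important than it is.

Question 2: What should be checked first?

Answer: Inspect the edit for new splice signals, and compare a small in-frame deletion that abolishes cleavage while retaining protein function.

Question 3: What if the deletion rescues more?

Answer: Disable the donor. Restored rescue in the substitution allele, with little effect of donor loss alone, points to added splicing. Estimate the contribution from an allele without new junctions.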